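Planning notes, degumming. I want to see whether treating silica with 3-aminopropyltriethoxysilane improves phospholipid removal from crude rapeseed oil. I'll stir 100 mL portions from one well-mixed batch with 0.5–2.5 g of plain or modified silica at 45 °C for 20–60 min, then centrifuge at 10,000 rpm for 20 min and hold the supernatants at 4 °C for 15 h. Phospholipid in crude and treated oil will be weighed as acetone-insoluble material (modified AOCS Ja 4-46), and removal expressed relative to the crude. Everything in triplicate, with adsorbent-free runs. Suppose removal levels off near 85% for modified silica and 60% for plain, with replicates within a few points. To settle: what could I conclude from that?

Your comparison depends on what the acetone precipitate contains. It can include waxes, glycolipids and meal fines, while some phospholipid stays dissolved. However, both silicas are measured against the same crude oil, so an error in that baseline shifts both percentages without reversing their order. You have residues of 15 and 40 units per 100 in the crude. If the true baseline were 20% lower, removal would still be about 81% and 50%. To erase the gap, more than half the residue after plain silica would have to be non-phospholipid material that only the modified silica removes. That is unlikely when phospholipids normally dominate this fraction. Silica carryover is also an improbable explanation after such thorough centrifugation.

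Some gums may settle during centrifugation and the 15 hours at 4 °C, adding to the apparent adsorption. Both materials get the same handling, though, and your adsorbent-free runs measure that loss directly, so it affects how much removal you credit to adsorption more than it affects the ranking.

You could conclude that aminopropyl modification improves phospholipid removal from this oil under these conditions, by about 25 percentage points, leaving a little over a third as much residue as plain silica does. Report the figures as removal of acetone-insoluble material, alongside the adsorbent-free value. The plateau alone does not establish adsorption capacity or a binding mechanism. A phosphorus assay would be useful if you want exact residual levels for a refining specification, but the improvement stands without it.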